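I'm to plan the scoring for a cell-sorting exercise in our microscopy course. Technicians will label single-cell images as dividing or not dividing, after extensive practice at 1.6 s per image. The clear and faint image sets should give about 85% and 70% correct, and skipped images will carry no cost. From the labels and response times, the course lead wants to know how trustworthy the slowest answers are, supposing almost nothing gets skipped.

A rushed report could overrate those answers by assuming that few skips mean the timer changed nothing. For adults judging motion at a similar practised pace, estimated accuracy can slide to about 50% at the limit on easy and hard trials, with misses still uncommon. They may be accepting weaker evidence or guessing at the last moment. That finding varies by lab, and I can only treat it as a risk for cell images.

I'll start with skip counts and an accuracy-by-time plot for each image set, including confidence intervals. I'm looking for the two curves to fall and meet.

Next I'll fit each technician's trials with a two-segment logistic curve, keeping the first slope nonnegative and trying breakpoints every 10 ms up to 1 s. This assumes gradual change, and the value at 1.6 s is partly extrapolation. I'll therefore check whether the same fit wrongly hits chance on simulated fixed-threshold decisions.

If a fall to chance survives that check, I'll recommend a second look at last-moment labels. If there are too few to judge, I'll report overall accuracy at this pace and leave their reliability open.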